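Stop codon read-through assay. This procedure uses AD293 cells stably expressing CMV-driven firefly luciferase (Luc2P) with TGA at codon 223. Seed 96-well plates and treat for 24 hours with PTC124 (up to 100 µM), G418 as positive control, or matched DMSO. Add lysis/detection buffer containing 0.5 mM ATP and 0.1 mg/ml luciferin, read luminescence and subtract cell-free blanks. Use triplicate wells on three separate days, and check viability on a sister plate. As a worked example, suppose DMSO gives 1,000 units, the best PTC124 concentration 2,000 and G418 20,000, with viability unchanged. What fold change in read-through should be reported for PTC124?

The arithmetic gives twofold, but if that proved wrong with every control behaving, I would suspect the step from light to read-through. Luminescence depends on how much full-length luciferase is made, how long it survives and how active it is at reading.

PTC124 is itself a potent reversible inhibitor of firefly luciferase, and binding stabilizes the enzyme against degradation. The DMSO signal suggests that basal read-through already supplies some enzyme, and Luc2P is deliberately short-lived, so protection over 24 hours could readily double its abundance. Dilution and competition from substrates in the detection buffer can then relieve inhibition and reveal the accumulated enzyme. Residual inhibition could also hide some signal, especially at high doses. G418, viability and blanks detect none of this, and the effect is easily large enough to explain the entire increase.

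I would report a twofold increase in luminescence, but no fold change in read-through for PTC124. The likeliest explanation is luciferase stabilization with little or no added read-through. To distinguish them, I would run the same doses on Luc2P without the premature stop, at comparable expression, and test the TGA in an unrelated reporter such as Renilla luciferase.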